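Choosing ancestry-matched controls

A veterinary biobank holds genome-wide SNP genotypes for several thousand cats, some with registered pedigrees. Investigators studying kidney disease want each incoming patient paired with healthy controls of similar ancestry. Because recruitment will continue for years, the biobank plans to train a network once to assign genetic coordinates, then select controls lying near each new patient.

The matches depend on how well the network places unfamiliar cats. In contrastive training, where two altered views of an individual are drawn together, this depends heavily on the kind of alteration. Masking is attractive because all remaining genotypes stay true. On its own, however, it can produce around four times as much ancestry misclassification as allele flipping, and more aggressive masking does not compensate. Flipping should therefore be the principal augmentation, even at rates no biological process approaches.

1. Reserve some cats of known ancestry for evaluation.
2. For each view in each batch, sample independent flipping and masking rates uniformly between 0 and 0.99.
3. Flip markers at the first rate. Replace 0 or 2 with 1, and replace 1 with 0 or 2 equiprobably.
4. Mask at the second rate, then one-hot encode the three genotypes and the missing state.
5. Pass the views through two convolutional and three dense layers, ending in three coordinates normalized to unit length.
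6. Take one cat's views as anchor a and positive p, and other cats as negatives n. Within each triplet, subtract (a+p+2n)/4 and divide all three vectors by the greatest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summed over negatives.
7. Repeat over several seeds with all combinations of maxima 0, 0.5 and 0.99. Score reserved cats by their three nearest training neighbors, regarding gaps of about one percentage point as unresolved.
8. Remove shared sets of 20% of markers from groups of reserved cats, and verify that they do not cluster by missingness.
9. Encode patients and select nearby controls on the sphere. Use an equal-area projection for display.

Step 7 matters because evidence for the advantage is confined to one architecture and well-separated breeds. Random-bred cats, sparse panels or larger embeddings may behave differently. Flipping may also be unsuitable for estimating individual marker effects, so run association tests on the original genotypes.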